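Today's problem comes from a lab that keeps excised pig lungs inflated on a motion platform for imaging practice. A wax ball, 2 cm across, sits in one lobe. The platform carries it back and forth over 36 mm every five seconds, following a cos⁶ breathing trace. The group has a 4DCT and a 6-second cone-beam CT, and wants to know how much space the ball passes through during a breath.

The usual move is to outline the ball on the cone-beam image, since the scan covers a whole breath, but that can miss about two thirds of the answer. This ball lingers at exhale. Everywhere else, it is caught from so few angles that it reconstructs as a smear too faint to outline.

Now, you might expect the outline to deteriorate gradually as motion grows. In fact, it fails abruptly. Take amplitude as half the travel. For a 2 cm target, expect the whole envelope up to 10 mm. From 15 mm, expect only about 1.2 times the stationary volume.

Our amplitude A is 1.8 cm and our diameter d is 2 cm. The ball occupies V = πd³/6, or 4.2 cc, and sweeps V + πd²A/2, or 15.5 cc. Yet you will probably draw a convincing 5 cc blob.

So take your answer from the 4DCT maximum intensity projection, and confirm it with a 60-second cone-beam scan. That check matters here, because these limits rest on narrow phantom evidence and may shift in real tissue.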